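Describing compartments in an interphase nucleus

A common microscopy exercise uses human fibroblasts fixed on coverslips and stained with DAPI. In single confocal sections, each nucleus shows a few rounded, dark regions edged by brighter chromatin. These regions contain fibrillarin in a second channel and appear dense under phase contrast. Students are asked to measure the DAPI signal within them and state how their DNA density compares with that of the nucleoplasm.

Weak DAPI staining can mislead when a compartment contains DNA that binds the dye poorly. This is the likely situation in the heterochromatin bodies of developing Tetrahymena macronuclei, where an anti-DNA antibody gives intense staining and is the better label. Here, however, fibrillarin identifies the dark regions as nucleoli. They consist largely of RNA and protein, and their low DNA density is independently established. The ordinary DAPI measurement is therefore appropriate.

Choose an unsaturated section through the middle of a nucleolus. Outline its interior with the help of the fibrillarin and phase images, excluding the bright shell of surrounding heterochromatin. Draw a second region in the nucleoplasm and a third outside the cell for background. Subtract the background mean from the other two means, then divide the nucleolar value by the nucleoplasmic value. Repeat across several nuclei.

A ratio below 1 is correctly read as lower DNA density. It does not imply that DNA is absent, since nucleoli contain the ribosomal RNA genes being transcribed.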